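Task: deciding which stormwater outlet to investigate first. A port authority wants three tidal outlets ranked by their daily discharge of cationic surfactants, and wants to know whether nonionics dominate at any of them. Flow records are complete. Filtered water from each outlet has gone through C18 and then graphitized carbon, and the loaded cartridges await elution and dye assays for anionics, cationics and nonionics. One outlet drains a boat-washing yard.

A hasty ranking from pooled eluates could put the largest cationic source last, because anionic detergents mask cationics. Cationics can also inflate nonionic readings. The cartridges partly separate these classes, so elute them into different vials and run all three assays on each, with cartridge blanks. Only then calculate (C₁V₁ + C₂V₂)/V_sample for each class, using each extract's concentration and redissolved volume, and multiply by daily flow. Before clearing any outlet, spike replicate extracts with cationic standard. Poor recovery means its load may still be hidden.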